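A reaction can be held back by substances that merely come along with the sample. I have been reading about a vaccine potency assay in which the preservative thimerosal reaches the antibody test plate and lowers the signal, possibly by harming its proteins. The analyst then credits the vaccine's active ingredient with a change caused by an additive.

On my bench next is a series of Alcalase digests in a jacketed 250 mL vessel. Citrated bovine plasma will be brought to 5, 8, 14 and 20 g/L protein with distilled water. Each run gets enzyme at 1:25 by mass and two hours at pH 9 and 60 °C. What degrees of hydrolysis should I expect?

I too would be attributing a whole mixture's behaviour to one ingredient, when the others can depress the readout. My equivalent of thimerosal is some unidentified part of plasma's small solutes. For this system, the expectation is roughly 13% at the dilute end, sliding to 10%. I would underrate the proteins and might invent substrate inhibition to explain the slope.

A reference containing the same additive serves the vaccine assay, but I need the interference gone, because even 5 g/L reads about a third low. I will dialyse most of the plasma cold, using 14 kDa tubing, until the outside water stays near 1 µS/cm. Then I will remeasure protein and recalculate every dilution and dose. That series should give about 19% throughout, with untreated runs at both ends showing the gap.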